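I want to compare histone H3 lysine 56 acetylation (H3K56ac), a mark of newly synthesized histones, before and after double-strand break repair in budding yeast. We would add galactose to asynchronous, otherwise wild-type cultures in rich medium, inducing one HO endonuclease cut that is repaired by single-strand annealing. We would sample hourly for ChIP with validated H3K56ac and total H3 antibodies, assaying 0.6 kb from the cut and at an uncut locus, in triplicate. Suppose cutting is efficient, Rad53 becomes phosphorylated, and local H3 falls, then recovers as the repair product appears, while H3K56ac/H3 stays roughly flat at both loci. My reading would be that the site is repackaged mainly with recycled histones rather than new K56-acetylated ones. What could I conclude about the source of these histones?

The fall and recovery of H3 alongside product formation support loss and reassembly of chromatin. Resection can lower ChIP recovery by removing a strand, but normalizing to total H3 largely cancels changes in template and occupancy. Validated antibodies address specificity, and efficient cutting makes it unlikely that uncut cells dominate the signal.

Inferring the source requires something more, namely that incoming and resident histones differ in acetylation. H3K56ac marks new histones in a normal cycle because Rtt109 acetylates them before deposition, chiefly in S phase, and Hst3 and Hst4 erase the mark in G2/M. It reports age only while that cycle of writing and erasing holds.

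Rad53 phosphorylation shows that these cells have activated the damage checkpoint, which lowers Hst3 and preserves K56 acetylation. Cells that replicate around or after induction can therefore arrest with the mark still on their chromatin. Histones recycled from that chromatin would carry K56ac, just as new ones would. If half the resident H3 were acetylated, replacing half of it with fully acetylated new H3 would raise the ratio only 1.5-fold, and by less if some cells had not yet repaired. A roughly flat hourly series could conceal that.

The uncut locus does not resolve the matter. Its flat ratio argues against a large global accumulation, but gives no absolute acetylated fraction, and the asynchronous starting culture already contains marked chromatin. Nor does it show that new histones supplied during arrest are fully acetylated or keep the mark after deposition. If residual deacetylase activity removed it between samples, new histones would again resemble old ones. Recycling and substantial new deposition can thus both produce the proposed result, and replication in triplicate cannot separate them.

The supported conclusion is that H3 occupancy returns with repair, without detectable enrichment of K56ac, while the source of the histones remains undetermined. To establish it, use an H3 epitope-tag switch triggered shortly before cutting, in cells held in G2/M so that replication does not mix the labels, and compare old and new tags at the repaired and uncut loci.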